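**What else leaves with a rinse?**

After soil minerals are separated in concentrated salt solution, washing removes some of their carbon along with the salt, probably through dispersal and dissolution. Repeated washes tend to take more. In general, a rinse selects for whatever is held most firmly.

**Worked case**

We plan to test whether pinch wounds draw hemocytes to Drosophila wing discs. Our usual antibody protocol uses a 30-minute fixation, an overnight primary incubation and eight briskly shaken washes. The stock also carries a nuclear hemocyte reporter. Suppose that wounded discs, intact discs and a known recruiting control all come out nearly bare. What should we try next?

Surface hemocytes, like the carbon, can leave with the liquid. A bare positive control suggests that they have, so wounding could be wrongly dismissed.

Soil analysts simply omit the rinse, but they need the whole pool. Unwashed discs bear erratic numbers of loose cells that obscure recruitment. In cell competition, moderate washing removes these while recruited cells stay, probably through firmer adhesion. That difference in retention is what we want to measure. Findings vary among laboratories, so it needs checking for wounds.

Switch to the reporter, and try three or four 10-minute washes in PBS with 0.1% Tween-20 under gentle rotation. Bracket this by mounting all three groups after each of zero to five washes. Adopt a point where intact discs give low, steady counts and the positive control still holds cells.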